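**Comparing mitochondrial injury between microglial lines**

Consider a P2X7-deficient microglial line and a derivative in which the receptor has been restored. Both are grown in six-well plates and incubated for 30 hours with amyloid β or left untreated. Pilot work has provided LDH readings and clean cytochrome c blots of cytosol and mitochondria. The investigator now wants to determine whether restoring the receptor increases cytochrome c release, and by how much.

A quick comparison of cytosolic bands could suggest that the receptor does nothing, or even protects, when it actually promotes release. Microglia responding to amyloid β appear to dispose of released cytochrome c in microvesicles, with P2X7 controlling how much they carry. Expressing cytosol as a share of the cellular total cannot recover that protein. The comparison should therefore rest on what the mitochondria lose.

1. Retain the medium from every well. Low LDH is no reason to skip this, because export can occur without leakage.
2. Centrifuge it at 800 × g for 10 minutes at 4°C, and combine the pelleted cells with the adherent ones.
3. Centrifuge the supernatant at 10,000 × g, initially for 30 minutes. Lyse the vesicle pellet and add 1 µg of carbonic anhydrase as a loading standard.
4. Count the cells and fractionate them with digitonin titrated for each line.
5. Blot known cell equivalents of mitochondria (M), cytosol (C) and vesicles (V) for cytochrome c. Total vesicle protein is no substitute, since similar quantities of vesicles can carry very different cargo.
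6. Divide M by a marker that treatment does not change, such as VDAC or COX IV, giving m.
7. Calculate **L = 100 × (1 − m_treated/m_untreated)** against each line's own control.
8. Report **L(restored) − L(deficient)** in percentage points, with a confidence interval across independent experiments, and display C and V beside it.

Degradation and reduced synthesis also lower M, so check whether gains in C and V balance the loss. When they do, the treatment-induced change in (C + V)/(M + C + V) should order the lines as L does. Otherwise, assay the residual medium and label L net depletion.

The case for export rests on semiquantitative work in one cell background, without a full mass balance. Probe your own vesicle pellets for mitochondrial markers, because mitochondria and apoptotic bodies may sediment there too. If extracellular cytochrome c is negligible in every group, C/(C + M) is sufficient.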